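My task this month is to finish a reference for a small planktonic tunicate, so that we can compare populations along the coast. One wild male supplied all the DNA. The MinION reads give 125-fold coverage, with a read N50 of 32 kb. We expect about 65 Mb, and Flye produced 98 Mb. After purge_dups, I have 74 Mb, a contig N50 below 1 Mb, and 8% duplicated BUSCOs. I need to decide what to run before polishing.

Short contigs despite such long reads, alongside lingering duplicates, suggest that his two haplotypes are splitting the graph. Trimming the output cannot undo that. Instead, I'll use the allelic contigs purge_dups flagged as bait: align to the entire draft with LAST and last-split, throw out the reads they capture, and assemble the rest anew. About 60-fold should remain locally. I'll repeat, adjusting depth thresholds, until nothing is flagged. Whichever saved round best pairs contiguity with few duplicated BUSCOs, while holding completeness, goes to polishing, even if later rounds exist.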